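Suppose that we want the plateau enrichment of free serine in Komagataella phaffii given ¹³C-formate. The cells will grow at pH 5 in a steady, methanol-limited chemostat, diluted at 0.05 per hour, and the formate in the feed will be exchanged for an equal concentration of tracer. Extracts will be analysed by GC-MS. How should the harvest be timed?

The obvious course is a long wait, which is risky if the process under study ends early. In zebrafish, a DNA label supplied after a day of hair cell damage can miss the regenerative divisions, probably because the DNA has already been copied. Non-growing yeast fed only formate can likewise be examined too late: label in their free metabolites falls between 24 and 72 hours, probably because they starve and old biomass dilutes the pools.

Such a decline needs assimilation to falter while unlabelled reserves remain. Here methanol continuously supplies energy, metabolism is steady, and the outflow removes the original biomass. Enrichment therefore climbs to a plateau and stays there.

Follow ordinary chemostat practice. Allow five volume changes, or 100 hours, then quench, extract and compare with an unlabelled sample.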